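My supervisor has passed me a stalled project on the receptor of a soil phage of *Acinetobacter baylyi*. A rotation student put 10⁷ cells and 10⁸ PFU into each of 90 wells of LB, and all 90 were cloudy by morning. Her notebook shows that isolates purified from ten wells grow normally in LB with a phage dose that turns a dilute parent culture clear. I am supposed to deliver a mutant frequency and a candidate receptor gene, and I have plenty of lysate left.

Growth in every well can mean that the medium leaves too little receptor on the cells, letting sensitive ones outlast the phage. In that case, the survivors behave like the parent, and the remedy is to find a medium that gives clearing. Here, though, the survivors resist a dose that clears the parent in LB. Selection is working. With ten million cells, each well probably just received mutants, so I will keep LB and lower the inoculum.

First, I will grow fresh cultures from separate colonies to OD600 0.5, and take viable counts so that I know N, the number of cells per well. I will set up one plate at 10⁴ cells per well and another at 10⁵. Each gets 90 wells with 10⁸ PFU in a total of 200 µL, and is sealed and shaken at the strain's usual temperature until the number of cloudy wells stops rising.

Next I will count K, the wells that remain clear. I want 20 to 80, and will adjust N again if neither plate lands there. The frequency is then −ln(K/90)/N. The old plate cannot supply this number, because the logarithm of zero is undefined.

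For the gene, I will choose survivors from separate starting cultures, to avoid sequencing siblings. Each needs three rounds of streaking and another resistance test, all on LB, before I sequence it beside the parent.

Resistance alone does not prove receptor loss. I will therefore mix cells with phage at an MOI of 0.01, wait ten minutes, and titre what remains free. A receptor mutant should bind almost none, unlike the parent. Complementing the candidate gene must bring back both binding and plaques.

Published experience with media is mixed, and no one recipe suits every phage. I will repeat the student's parent control with my own batch of broth as I go.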